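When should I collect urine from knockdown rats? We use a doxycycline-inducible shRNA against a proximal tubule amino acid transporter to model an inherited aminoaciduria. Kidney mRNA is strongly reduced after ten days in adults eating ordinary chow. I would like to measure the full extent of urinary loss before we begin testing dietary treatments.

Plan provisionally for five weeks, maintaining knockdown throughout. Long-lived tubule cells can retain a stable transporter well after its RNA falls, so day ten may understate the leak.

That timing comes from limited mouse evidence, so check your rats at two, four and five weeks. Blot cortical membranes separately from medulla, since cortex can lag. Collect once 1 − (normalized knockdown signal/normalized control signal) nears 0.9 in cortex, and confirm this in the study animals. Include a group given high protein for a week, because spare capacity may mask losses on chow.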